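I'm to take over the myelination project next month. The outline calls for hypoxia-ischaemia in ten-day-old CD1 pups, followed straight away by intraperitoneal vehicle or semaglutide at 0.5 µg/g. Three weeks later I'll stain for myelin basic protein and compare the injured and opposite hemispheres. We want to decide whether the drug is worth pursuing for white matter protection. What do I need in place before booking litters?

A quick run could have me writing off a useful drug. The outlined dose doesn't reduce injury scores in these pups, and semaglutide makes them hypoglycaemic by 30 minutes, with glucose still down a day on. My stained sections would never tell me that.

I'll switch to one 0.25 µg/g injection with 2 mg/g oral glucose, which keeps blood sugar up and roughly matches exendin-4's protection. I need a glucometer for readings at 30 minutes, 2 hours and 24 hours, and a tally of deaths per group. Then I'll judge myelin against injured littermates given vehicle and glucose.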